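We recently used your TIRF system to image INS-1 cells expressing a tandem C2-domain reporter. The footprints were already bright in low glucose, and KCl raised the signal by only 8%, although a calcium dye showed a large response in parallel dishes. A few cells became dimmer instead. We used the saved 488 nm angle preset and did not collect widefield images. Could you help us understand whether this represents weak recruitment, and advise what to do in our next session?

The 8% rise does not necessarily mean weak recruitment. Our first suspicion is that the preset angle was too shallow for your dishes, allowing light into the cytosol. This gives a bright baseline and a small response, because reporter moving to the membrane was already being excited. High expression makes this worse.

The other main possibility is that the reporter is already on the membrane at rest, since tandem C2 domains can bind anionic lipids avidly at basal calcium. The dimming cells could reflect focus drift or footprint lifting during addition, or bleaching if the decline began beforehand.

Next session, please set the angle on your own cells at 37°C. Increase it until the nucleus and interior disappear and only one plane comes into focus, then engage the focus lock. Choose dim to moderate expressers and take a mid-cell widefield or confocal image before and after stimulation. A resting rim indicates prebinding, whereas a filled cytosol points towards illumination or excess reporter.

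After 30 to 60 minutes in about 2.8 mM glucose, record at 2 to 5 frames per second, with a 30 second baseline. Keep recording while gently adding warm, osmotically balanced KCl to 30 to 50 mM, since the peak may last only seconds. Include a buffer-only addition, and finish with 1 to 5 µM ionomycin. A large response only to ionomycin suggests that KCl delivers too little calcium for this reporter. In another dish, apply calcium-free buffer with 2 mM EGTA and ionomycin, where a fall reveals calcium-dependent resting binding. A rim that persists suggests calcium-independent binding. In either case, a single C2 domain, such as that of PKCα, is a good fallback.

If possible, coexpress a red membrane marker, as ratioing to it corrects for footprint movement. Meanwhile, replot your existing data as background-subtracted traces for each cell, using regions well inside the footprint, because the average may hide good responders.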